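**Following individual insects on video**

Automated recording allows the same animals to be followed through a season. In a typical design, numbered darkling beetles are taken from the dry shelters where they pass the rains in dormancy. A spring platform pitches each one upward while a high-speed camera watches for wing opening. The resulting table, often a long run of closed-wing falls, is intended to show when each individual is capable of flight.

Reading those falls as flight loss could misclassify every animal. A launcher merely tosses, and dormant beetles with working wings may not react. Aim the camera instead at a wet earthen tile, half immersed in a tray with water on all sides. Set each beetle on top and record whether it flies off within a fixed time. Wetness prompts a dryness-seeking insect to leave, while the water discourages walking. As support extends to only one species, try both stimuli on separate dormant animals first. Staying put never proves inability.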